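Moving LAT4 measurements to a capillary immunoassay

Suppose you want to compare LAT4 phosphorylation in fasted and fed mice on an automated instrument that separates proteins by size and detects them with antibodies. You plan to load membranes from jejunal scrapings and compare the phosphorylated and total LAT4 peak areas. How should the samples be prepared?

The detail that matters is the scraped starting material. Mouse LAT4 from scrapings can be too degraded for Western blotting, and your peaks also depend on full-length protein. Washed villi give usable conventional blots, making them the sensible starting point. At 0–4°C, wash opened jejunal pieces in calcium- and magnesium-free PBS, rotate for 30 minutes with 2 mM EDTA, then release villi by inversion in fresh PBS. Add protease and phosphatase inhibitors at collection and lysis. Load villus membranes, and check on this instrument for a full-length peak that is absent from knockout tissue.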